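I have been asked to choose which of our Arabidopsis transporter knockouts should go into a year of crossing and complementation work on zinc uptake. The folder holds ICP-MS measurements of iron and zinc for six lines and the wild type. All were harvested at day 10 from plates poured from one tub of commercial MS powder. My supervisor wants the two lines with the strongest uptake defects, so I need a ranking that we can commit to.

First I should regrow the lines on MS made from individual salts, adding 0, 50 or 100 µM citrate at matched pH. Some premixes contain citrate, which standard MS lacks. It can lower seedling iron and create zinc differences between genotypes. Sharing one tub does not protect my ranking, because lines can respond differently. I will compare mutant-to-control ratios across media, test the genotype-by-citrate interaction and label citrate-dependent defects as conditional before choosing. The evidence is narrow, so I will also request our powder's full composition and grow seedlings on it alongside.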